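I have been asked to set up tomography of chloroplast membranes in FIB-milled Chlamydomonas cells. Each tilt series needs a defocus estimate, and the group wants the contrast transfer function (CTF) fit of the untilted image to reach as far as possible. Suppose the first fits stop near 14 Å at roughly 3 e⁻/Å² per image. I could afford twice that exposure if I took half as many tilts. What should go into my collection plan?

These are lamellae, so local thickness comes first. In untilted images of Dictyostelium lamellae, thinner areas fit further, whereas going from about 1 to 9 e⁻/Å² lifts the confidence score and barely moves fit resolution. I'll start by expecting the same of algae. Halving the tilts would also cost me alignment quality.

I'll reconstruct the first series, measure thickness in IMOD and plot fit resolution against it at similar dose and defocus. I expect the thin chloroplast regions to fit best, and I'll target those with 3° steps at about 3.2 e⁻/Å² per image.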